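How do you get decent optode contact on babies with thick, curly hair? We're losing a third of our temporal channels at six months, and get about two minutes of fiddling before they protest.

Part the hair under each optode, and do as much as possible before the cap goes on. Ask parents to bring the baby with clean, dry, detangled hair, without heavy oils that make the cap slip. If the hair is long enough, invite them to make small flat braids or twists, with the partings along your temporal rows. Sending a photo of the layout helps. For shorter hair, dampen it slightly and sweep it away from those rows just before fitting.

Use two people, one fitting and one entertaining, with the baby on a parent's lap. Have the cap loaded and the live signal display running, then lower the cap without dragging hair back across the partings. Spend your two minutes on the worst three or four optodes, starting with those shared by several channels. Lift each, sweep the hair aside with a cotton swab until you see scalp, and reseat it. Save the bubbles or best toy for this moment, and stop at about 90 seconds so there is some goodwill left for the task.

If a channel stays poor, press gently on its optodes. If it recovers, the problem is probably fit, since caps often gape above the ears. Add a soft elastic wrap, snug but not tight, or try slightly longer rounded tips if your system has infant versions. If it stays dim, there is probably still hair underneath. If the signal changes when you shade it, add a dark overcap. Rerun the gain calibration after adjusting.

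Should losses remain high, try separations of 20 to 25 mm if yours are longer, as you gain considerably more light and still reach cortex at this age. Overlapping channels and a region of interest analysis also make single losses less costly. Record hair type and which preparation you used, so you can see what works and whether exclusions are skewing your sample.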